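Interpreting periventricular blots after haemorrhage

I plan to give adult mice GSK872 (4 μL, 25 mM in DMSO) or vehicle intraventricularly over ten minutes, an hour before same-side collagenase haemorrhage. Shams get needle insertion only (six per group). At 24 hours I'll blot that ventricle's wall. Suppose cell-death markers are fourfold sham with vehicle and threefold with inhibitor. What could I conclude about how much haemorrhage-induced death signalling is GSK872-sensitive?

As written, the vehicle is 4 μL of undiluted DMSO, which the shams never receive. A mouse has roughly 35 to 40 μL of cerebrospinal fluid, so even complete mixing gives about 10% DMSO, and the wall you will blot initially meets far more. A 1% vehicle would be of little concern, but this exposure can damage membranes and kill ependymal cells.

You therefore cannot conclude that a third of haemorrhage-induced signalling is GSK872-sensitive, as (4 − 3)/(4 − 1) would suggest. The rise over sham combines haemorrhage with solvent injury. If solvent alone gave twice the sham signal, the drug might be removing half of the haemorrhage component, or only suppressing solvent injury. Provided the difference exceeds variation among six mice, it shows just that GSK872 lowers the markers in the combined injury.

Reformulate in a mostly aqueous vehicle, lowering the dose if solubility requires it, and add vehicle and inhibitor groups without haemorrhage. Then compare the haemorrhage-induced rise over each matched baseline.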